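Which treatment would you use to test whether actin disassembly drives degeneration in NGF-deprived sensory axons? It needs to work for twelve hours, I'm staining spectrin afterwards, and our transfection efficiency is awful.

I'd use jasplakinolide, which stabilizes actin filaments, enters cells without transfection and is compatible with spectrin immunostaining. It does compete with phalloidin, so don't rely on that stain afterwards.

Twelve hours is long enough for it to cause actin aggregates and toxicity. At 10 µM it can also leave some stretches bare of spectrin while preserving the rings elsewhere. Lower doses may or may not avoid this, so first try roughly 10, 30, 100, 300 and 1,000 nM with NGF present, and take the highest dose that leaves axons healthy and spectrin continuous. Check that this dose blunts spectrin ring loss after a short latrunculin A challenge, or a negative result will mean little.

Add it 30 minutes before withdrawal and keep it in the deprivation medium, along with anti-NGF. Run drug and matched DMSO, each with and without NGF. Choose axons by tubulin alone and score spectrin periodicity, spectrin coverage (the fraction of axon length stained) and tubulin fragmentation. Withdrawal at this stage disorders spectrin without removing it, whereas the drug can leave gaps, so scoring only stained stretches would overstate protection. Include a 24-hour set if you can, since deprived axons may barely have fragmented at twelve.

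Protection would support your idea, whereas preserved rings and coverage in axons that still degenerate would argue against it. Cucurbitacin E, also titrated from low nanomolar, is a useful confirmation or fallback because it stabilizes filaments differently and allows phalloidin staining, though it has other targets. Latrunculin A with NGF present asks the complementary question of whether disassembly is sufficient.

If you have compartmented chambers, treat only the axons, since actin drugs can also alter the death signaling that passes through the cell body.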